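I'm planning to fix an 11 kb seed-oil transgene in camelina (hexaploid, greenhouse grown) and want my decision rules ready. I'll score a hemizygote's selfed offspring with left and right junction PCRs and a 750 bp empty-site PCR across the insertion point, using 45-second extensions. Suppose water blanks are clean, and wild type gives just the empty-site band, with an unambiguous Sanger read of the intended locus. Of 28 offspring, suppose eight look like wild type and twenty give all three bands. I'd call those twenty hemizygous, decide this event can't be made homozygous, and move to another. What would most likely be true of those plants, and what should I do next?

Could the missing homozygotes be bad luck? Hardly. The chance of none among 28 is about three in ten thousand. But eight to twenty fits both the 1:2 ratio of homozygous lethality and the ordinary 1:3 ratio with homozygotes misread. Everything rests on the empty-site band.

Could that band come from contamination or from crossing the insert? Clean blanks argue against the first. An 11 kb insert would not give a 750 bp product by normal amplification.

What about the other two subgenomes? The clean Sanger read argues against substantial coamplification in wild type. It doesn't fully show what the primers do when their preferred target is gone. A mismatched related copy might then amplify visibly.

Does insertion necessarily remove the empty site? Only if integration is simple. Transgene integration can duplicate or rearrange flanking DNA. A transgenic chromosome can then carry both junctions and an intact copy of the original site. Homozygotes would give all three bands, and sequencing wild type could never reveal why.

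Is lethality more believable? Camelina usually has two other gene copies to cover a disrupted one, so a recessive lethal insertion should be uncommon. A double dose of an oil transgene could impair germination, but you describe no sign of that.

On balance, I suspect the twenty include homozygotes, roughly six or seven. My confidence is only moderate, but discarding the event would be premature.

Keep the plants and measure junction copy number by digital PCR, using the hemizygous parent as the calibrator. Self any with twice its dose, and confirm that about twenty offspring all carry the junction. Move to another event only if all twenty original carriers show the parent's dose.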